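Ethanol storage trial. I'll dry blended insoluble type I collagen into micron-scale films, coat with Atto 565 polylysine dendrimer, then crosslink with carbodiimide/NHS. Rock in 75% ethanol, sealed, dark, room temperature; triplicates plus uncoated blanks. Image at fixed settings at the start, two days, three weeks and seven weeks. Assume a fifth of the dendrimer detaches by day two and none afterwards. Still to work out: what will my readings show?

Let's write the reading as background plus the amount of dye times its brightness times the instrument's sensitivity. The uncoated blanks remove background, including collagen autofluorescence, provided they are crosslinked and stored alike. Dividing by the starting value then cancels the other factors only if they stay constant.

First we ask whether the starting film differs in more than dendrimer content. If we image it dry or in buffer, and later in ethanol, swelling and dye environment change too. Atto 565 is bright in both water and aqueous ethanol, though, and a film attached to its support mostly changes thickness, leaving dye per area much the same. Imaging in fresh liquid of the same composition each time removes this difference and also clears released dye.

Next, fixed settings don't guarantee fixed illumination, and blanks can't correct that. We would need a 25% gain to hide the loss, whereas a maintained microscope should drift by roughly a few percent to ten. A stable fluorescent slide would track it.

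Could losing dendrimer relieve self-quenching? That needs closely packed dyes. Quenching within each dendrimer stays the same when whole molecules leave, so it cancels, and nothing here suggests severe crowding between them.

So we expect blank-subtracted readings of about 100% at the start, 80% at two days, and still about 80% at three and seven weeks, with low, steady blanks. Dark storage and four brief imaging sessions should cost little fluorescence, so the curve should show one early drop and then a plateau.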